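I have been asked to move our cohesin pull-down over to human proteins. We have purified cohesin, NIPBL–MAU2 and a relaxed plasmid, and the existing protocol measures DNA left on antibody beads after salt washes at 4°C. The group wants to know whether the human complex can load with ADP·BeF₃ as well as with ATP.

Most people would compare the cold-washed beads, then confirm topology by linearization. But without hydrolysis, cohesin and loader can enclose DNA before it enters the main ring, and that intermediate passes both tests. I need to remove it by incubating washed beads in 500–750 mM NaCl, without nucleotide, at 32°C for 60 minutes. DNA loaded through hydrolysis should stay, so I will report the surviving fraction of input. Those conditions come from fission yeast. For human proteins, I will run a time course and choose a point where the analog signal has leveled off and the ATP signal persists.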